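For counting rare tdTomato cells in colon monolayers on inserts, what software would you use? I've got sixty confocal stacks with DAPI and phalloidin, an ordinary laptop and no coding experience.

I'd use Fiji, which is free, needs no coding and runs on an ordinary laptop. With rare cells, counting by hand is usually quicker than tuning an automated method.

Open each stack through Bio-Formats, ticking the virtual stack option if memory is tight. Make a maximum projection, keep the tdTomato display range fixed using a negative control, and mark cells with the Multi-point tool. Check each in the stack for a nucleus and a phalloidin outline to exclude debris. Projections hide height, so use Orthogonal Views to tally separately any positives sitting on top of the monolayer, which may be unpolarised or extruded cells.

Report positives per square millimetre, or estimate total nuclei with a Gaussian blur and Find Maxima on DAPI, checking a few fields by eye. Have someone disguise the filenames first so you count blind.

If there are dozens of positives per image, QuPath's point-and-click cell detection on the projections will be faster, though you'll still need the stacks to check height.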